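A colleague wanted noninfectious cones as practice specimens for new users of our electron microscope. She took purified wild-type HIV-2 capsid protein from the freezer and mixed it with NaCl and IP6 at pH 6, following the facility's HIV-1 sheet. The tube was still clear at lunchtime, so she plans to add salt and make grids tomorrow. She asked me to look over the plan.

She should start again with a different anion. This protein generally stays unassembled in NaCl, even at 3 M with IP6, whereas glutamate works in minutes. I recommend 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6, with protein added last to 200 µM, for an hour at 37 °C. She needs pH 7.0 for cones and tubes, as pH 6 would mainly give spheres. Labs have had mixed outcomes, so she should inspect grids from both the old and new mixtures before the class.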